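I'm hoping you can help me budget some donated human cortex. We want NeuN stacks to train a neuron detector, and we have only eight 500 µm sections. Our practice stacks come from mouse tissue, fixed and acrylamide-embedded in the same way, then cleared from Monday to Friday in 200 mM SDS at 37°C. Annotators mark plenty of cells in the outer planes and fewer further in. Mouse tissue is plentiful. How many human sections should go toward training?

Hold all eight for now, because your annotators may be teaching the detector that unstained neurons are background. Extra delipidation sounds helpful, yet at this thickness and temperature, labeling peaks within one to two days and retreats toward the surface by three, probably owing to damaged epitopes.

1. Spend mouse tissue first. Using three animals, compare one, two and three days of SDS, changing nothing else.
2. Limit staining to 18–24 hours, and acquire full-depth stacks with one set of microscope settings.
3. Mask the cells in each plane, then take their mean intensity minus the mean of the remaining pixels.
4. Select the duration whose signal halves deepest while staying bright. A faint, flat profile may just mean that fewer epitopes remain to capture antibody.
5. Try that duration on part of one human section, staining for three days. Confirm specificity and central labeling before allocating the rest.

Treat the timing as something to verify, since other groups' outcomes vary, and retest it if any donor tissue had prolonged fixation.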